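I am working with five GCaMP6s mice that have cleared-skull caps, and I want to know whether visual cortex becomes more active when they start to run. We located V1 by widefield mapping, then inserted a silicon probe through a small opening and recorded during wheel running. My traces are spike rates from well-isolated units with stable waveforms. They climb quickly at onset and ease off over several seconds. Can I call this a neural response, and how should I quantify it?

Traces of this shape can arise from firing or, when fluorescence is collected through cleared skull, from changing light absorption by blood. That optical effect can survive 405 nm correction and calls for matched GFP mice. Your traces, however, count electrically recorded spikes, and imaging only located V1. Light absorption cannot affect them, so no GFP group is needed.

Go ahead as usual. Align spikes to onset, subtract each unit's stationary rate, and average, bootstrapping mice and then units. If the interval lies above zero, report increased firing at running onset.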